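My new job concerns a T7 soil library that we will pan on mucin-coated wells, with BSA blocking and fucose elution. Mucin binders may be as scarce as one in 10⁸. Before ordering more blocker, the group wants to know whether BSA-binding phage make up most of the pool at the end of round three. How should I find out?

My first thought is three rounds and a few dozen plaques, which means one early look at a slow process. Such deadlines turn latecomers into negatives, as when cattle bacteria that make hydrogen sulfide slowly are classed as nonproducers on day three. Carbohydrate binders can gain only about 15-fold per round, so one in 10⁸ needs six or more rounds to reach 10%, and I would almost surely miss it.

But that misleads only if I claim something about rare clones or eventual recovery. I'm being asked about the majority at round three, and a clone at one in 30,000 cannot change that.

So I'll run three rounds, pick 48 plaques at random, and test each on BSA-only wells against insertless phage. I'll report the binding fraction with its confidence interval, and add no further rounds.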